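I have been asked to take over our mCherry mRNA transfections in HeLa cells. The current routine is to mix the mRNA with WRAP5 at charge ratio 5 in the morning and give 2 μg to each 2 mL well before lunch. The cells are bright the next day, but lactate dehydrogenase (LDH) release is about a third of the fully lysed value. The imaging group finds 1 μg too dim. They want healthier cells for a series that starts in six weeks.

I cannot cut the dose, but I can change the age of the particles. Mixing each morning assumes that storage only costs potency. Yet WRAP5 particles kept assembled at 4 °C for one to three months can cause very little leakage and still express well. Perhaps free peptide joins the particles or sticks to the tube, though neither idea has been tested.

So I should mix today. Nanomoles of peptide equal 3 × micrograms of mRNA × charge ratio ÷ five charges, which gives 6 nmol per well. I will bring both components to equal volumes in 5% glucose, pipette mRNA into peptide, wait 30 minutes, sonicate for five and refrigerate. I will also save unmixed peptide and frozen mRNA.

In a month, light scattering should show 50–90 nm particles. The evidence is thin, so I need aged and fresh particles on one plate and one blot. I will transfect for four hours without serum, add serum to 10% and read at 24 hours. Toxicity is 100 × (treated − untreated) ÷ (lysed − untreated). I will switch if it falls, ideally well under 20%, and the cells stay bright enough.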